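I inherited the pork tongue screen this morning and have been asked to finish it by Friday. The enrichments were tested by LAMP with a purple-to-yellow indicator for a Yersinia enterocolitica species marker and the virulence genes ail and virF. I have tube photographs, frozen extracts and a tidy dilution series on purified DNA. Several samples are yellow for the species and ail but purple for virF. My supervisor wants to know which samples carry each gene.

Those samples may really lack virF, but purple only tells me that the pH stayed high. That primer set could be amplifying weakly in pork extract, which the clean DNA series would never reveal. I'll run qPCR for every colour-negative gene in the species-positive extracts and mark those calls unconfirmed until then.

To trust colour later, I need replicate target-free pork spiked tenfold from 1 to 10,000 CFU per portion, enriched and extracted normally. I'll compare colour, gel and qPCR gene by gene, looking for ladders from purple tubes. Any gene that trails by colour keeps its confirmation step.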